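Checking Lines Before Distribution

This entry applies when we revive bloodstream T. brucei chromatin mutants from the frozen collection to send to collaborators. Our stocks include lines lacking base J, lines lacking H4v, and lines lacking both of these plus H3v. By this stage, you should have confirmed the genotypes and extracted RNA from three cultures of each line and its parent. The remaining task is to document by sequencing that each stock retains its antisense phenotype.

Submit every RNA for both poly(A) selection and rRNA depletion, because either alone can make a good stock look wild type.

1. Split each extract into stranded oligo(dT) and stranded, random-primed depleted libraries. Depletion yields 10 to 100 times more baseline antisense, which probably masks J-dependent peaks at any depth.
2. Count each strand in 5 kb windows every 1 kb, orienting by transcription unit. Cover whole chromosomes so that broad changes are included.
3. Calculate mutant-to-parent ratios within each preparation from reads per million mapped reads. Normalizing to antisense would remove uniform increases.
4. Plot against unit boundaries, since location distinguishes the phenotypes. Expect terminal peaks in selected RNA without J, and a unit-wide rise of up to roughly twofold in depleted RNA without H4v. The triple mutant should rise broadly in both.
5. Check sense stability and parental background in each preparation, because these magnitudes are approximate and may vary with our kits.
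6. Record the RNA fraction on the shipping sheet so that recipients can reproduce the result.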